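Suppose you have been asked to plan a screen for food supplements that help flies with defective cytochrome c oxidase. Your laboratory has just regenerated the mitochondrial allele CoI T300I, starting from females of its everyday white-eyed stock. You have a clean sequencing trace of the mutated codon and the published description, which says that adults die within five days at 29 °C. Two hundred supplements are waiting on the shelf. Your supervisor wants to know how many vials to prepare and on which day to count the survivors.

A survival curve published for a mitochondrial mutation belongs to the whole mitochondrial genome in which it was measured. The T300I curve depends on a second gene, CoIII. When CoIII has leucine at position 109, which does no harm by itself, the mutants die in the heat. When it has proline, they live about as long as controls.

Now, proline is the common form, and it occurs in standard white-eyed flies. Your untreated mutants will therefore probably survive. Count on day seven, and every supplement could look like a cure. Include an untreated group, as you should, and you will find there was nothing to cure. Adding vials solves neither problem.

So your first answer to your supervisor is that you need to genotype CoIII. If you find proline, expect control-like survival, save that line as a suppressed comparison, and rebuild. You cannot cross the leucine in from males, because fathers do not pass on their mtDNA.

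To rebuild, sequence the mitochondrial coding region of the cultures you actually hold and compare it with that of the original mutant or its parent, if available. Test the germline drivers too, because the first mutant came from one. Take the original maternal lineage or the nearest match, and insist on leucine 109 in all its mtDNA copies. Use that lineage as the mother in every cross, and let males bring in the transgenes, including the mitochondria-targeted restriction enzyme. In the lines you recover, verify that both T300I and leucine 109 are homoplasmic. Keep the unmutated donor as your control, and backcross everything to one nuclear background.

Then run a small untreated pilot at 29 °C. Choose a counting day by which the mutants have died and the controls have not, and use the variation between pilot vials to calculate replication. Only then do you have numbers on which to build a screen.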